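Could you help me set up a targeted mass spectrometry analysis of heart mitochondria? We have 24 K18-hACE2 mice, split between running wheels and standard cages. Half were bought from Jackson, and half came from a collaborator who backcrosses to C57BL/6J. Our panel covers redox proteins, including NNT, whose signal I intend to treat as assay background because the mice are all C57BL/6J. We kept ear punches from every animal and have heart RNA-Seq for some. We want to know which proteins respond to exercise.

Establish each animal's Nnt genotype before calling that signal background. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. An entire shipment could make the protein, and a backcrossed colony can still contain carriers.

Your simplest route is to test all 24 ear punches with a PCR that distinguishes the intact and deleted alleles. Where you have RNA-Seq, you can also make calls as follows.

1. Take exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion and exon 9 does not. Numbering varies, so check that your second target really lies in the deleted region.
2. Use BBDuk to search each mouse's raw reads for exact 31-base matches to each exon, counting a pair once if either mate matches. Gene totals mislead because the deleted allele is still transcribed and the standard reference is C57BL/6J.
3. Score clear support for both exons as an intact allele, ample exon 2 alone as homozygous deletion, and little of either as unknown.
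4. Check every zero. Multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for heterozygosity. The result should comfortably exceed five.
5. Let PCR settle borderline calls and zygosity.

Expect full-length NNT in carriers and none in homozygous deletion mice. Use only the latter to estimate background, preferably with peptides encoded within the deletion.

Keep genotype, supplier and breeding history in separate columns. An intact allele excludes pure C57BL/6J without identifying the other strain, and the deletion does not prove purity.

Finally, tabulate genotype against source and wheel access. Fit it as a covariate if it varies independently, and otherwise report the confounding. Differences between the colonies cannot be pinned on Nnt alone, since other genes and husbandry may also differ.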